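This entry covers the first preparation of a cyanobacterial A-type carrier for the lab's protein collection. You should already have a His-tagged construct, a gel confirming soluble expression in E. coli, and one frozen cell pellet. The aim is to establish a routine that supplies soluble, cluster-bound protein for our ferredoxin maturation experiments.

1. Unless the cluster is known to be oxygen-sensitive, purify half the pellet aerobically and half anaerobically in matching buffers. Neither is automatically safer. Mouse ISCA2 tolerates anaerobic purification, while His-tagged mouse ISCA1 can precipitate during it yet keep a nearly complete, transferable [2Fe–2S] load in air. Reports conflict, so test each construct.
2. Compare UV-visible spectra first. Iron assays can miss an oxygen-induced change in cluster type or ligands.
3. Where spectra differ, adopt anaerobic purification, because the aerobic product may be altered.
4. Where they match, select the higher cluster yield, since empty or precipitated protein is of no use. Yield equals moles of soluble monomer × occupancy / 2. For one [2Fe–2S] per dimer, occupancy is iron or sulfide per monomer, whichever is lower.
5. Where only air succeeds, compare induced and uninduced ⁵⁷Fe-labeled cells by Mössbauer spectroscopy. This identifies the cluster before lysis, though not necessarily the cyanobacterial form.
6. Always assay transfer anaerobically, because surviving purification in air does not show that a cluster can be delivered there.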